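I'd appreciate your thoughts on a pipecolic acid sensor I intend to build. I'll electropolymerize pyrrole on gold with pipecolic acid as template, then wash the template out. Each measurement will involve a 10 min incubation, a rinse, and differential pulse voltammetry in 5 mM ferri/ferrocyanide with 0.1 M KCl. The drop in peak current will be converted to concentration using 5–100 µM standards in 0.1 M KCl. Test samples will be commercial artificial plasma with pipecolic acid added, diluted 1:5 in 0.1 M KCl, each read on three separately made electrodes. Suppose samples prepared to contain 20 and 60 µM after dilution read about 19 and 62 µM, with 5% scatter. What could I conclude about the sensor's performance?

Your current reports how easily ferri/ferrocyanide exchanges electrons at the coated electrode, so anything that blocks the film could look like pipecolic acid. Plasma components could add signal by fouling, or suppress it by competing for sites. Fouling would tend to inflate the low sample most, while competition would flatten the response. Instead, a 40 µM increase reads as 43 µM, with an implied intercept of about −2.5 µM, close to ideal given your scatter. Large effects cancelling at both levels are unlikely, and a film responding only to the matrix would give the same reading twice.

The other question is whether imprinted cavities produce the response. Ordinary adsorption to polypyrrole could also calibrate and give good recovery, so attributing it to imprinting would need a non-imprinted film. That affects the explanation, but leaves the recoveries intact.

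You could conclude that the sensor measures added pipecolic acid accurately at these two levels in fivefold-diluted artificial plasma, with recoveries of about 95% and 103% and roughly 5% scatter between electrodes. Calibration in KCl is adequate for that matrix. The result corresponds to 100 and 300 µM before dilution, and doesn't yet extend to real plasma or normal concentrations of a few micromolar.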